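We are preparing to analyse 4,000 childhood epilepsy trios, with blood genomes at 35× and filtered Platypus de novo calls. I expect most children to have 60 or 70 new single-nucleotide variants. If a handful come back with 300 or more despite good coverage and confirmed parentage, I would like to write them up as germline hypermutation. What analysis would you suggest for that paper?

Expect roughly half of such extreme counts to come from allele loss in a parent's blood. Inherited variants in the affected region look new, and good coverage and confirmed parentage do not protect you.

Begin with a negative binomial regression on both parental ages, using an identity link. Flag high studentized residuals at P < 0.05/4,000 against a t distribution with 3,997 degrees of freedom.

Plot the positions of each flagged child's calls. Wherever they cluster, work out both parents' ratios of heterozygous to homozygous genotypes. A drop in one parent, typically with traces of the alternate alleles in that parent's reads, means the calls are probably inherited. Exclude that trio.

Review reads and data quality in the rest, and remove poor trios too. Now refit, updating the threshold and degrees of freedom for the smaller cohort. The excluded trios distort the first fit and can conceal a few real cases.

Write up the refitted model's outliers that pass both checks, and run your phasing, allele fraction and signature analyses on those children.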